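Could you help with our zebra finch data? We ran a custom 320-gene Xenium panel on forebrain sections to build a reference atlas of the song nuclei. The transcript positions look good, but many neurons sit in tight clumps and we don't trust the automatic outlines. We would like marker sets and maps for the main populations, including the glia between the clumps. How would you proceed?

I would pool transcripts into squares and separate the populations by independent component analysis, beginning at 40 µm. Squares as small as your neurons may contain so little RNA that components collapse onto individual genes. Larger ones let markers covary, and interspersed glia can still be recovered. That starting size comes from limited experience in mouse brain, so calibrate it for finch.

Prepare 10, 20, 30, 40, 60 and 90 µm grids, keeping squares with at least five transcripts. Normalize the full panel with sctransform and extract roughly 100 FastICA components. Turn each so its most extreme weight is positive, and accept those whose kurtosis exceeds 3.

Now convert each component's loadings to z-scores and tally genes with |z| ≥ 3. Chart, by width, the proportions with a tally of one and of three or less. Settle comfortably above where these surge, provided the song nuclei remain distinct. Enter a population in your atlas only when several compatible markers and its spatial map support it.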